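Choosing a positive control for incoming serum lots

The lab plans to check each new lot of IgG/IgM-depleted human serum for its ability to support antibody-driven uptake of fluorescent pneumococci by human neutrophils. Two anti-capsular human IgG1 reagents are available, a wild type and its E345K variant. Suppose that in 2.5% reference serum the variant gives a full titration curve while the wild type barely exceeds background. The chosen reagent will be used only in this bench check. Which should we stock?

These curves arise when antibody and serum coat the bacteria and neutrophils take up the fluorescent cells, so they describe activity in the serum supplied. They can mislead when used to plan mouse work, because a nearly silent anti-pneumococcal parent can drive uptake in mouse serum and protect mice. This reagent will only ever test human serum, so the screen answers the question directly.

1. Opsonize bacteria with twofold dilutions of the variant in 2.5% serum for 20 minutes at 37°C. Run new and reference lots together, so that day-to-day variation is shared.
2. Include no-antibody and irrelevant-IgG wells to define background, and heat-inactivated serum to show dependence on heat-labile activity.
3. Add one human neutrophil per ten bacteria and shake for 30 minutes at 37°C. Fixed conditions keep the lots comparable.
4. Compare raw fluorescence by flow cytometry, because scaling each curve to its own maximum could hide a weak lot.

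Stock the E345K variant, whose strong signal leaves room to see a loss of activity, and qualify the lots as usual.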